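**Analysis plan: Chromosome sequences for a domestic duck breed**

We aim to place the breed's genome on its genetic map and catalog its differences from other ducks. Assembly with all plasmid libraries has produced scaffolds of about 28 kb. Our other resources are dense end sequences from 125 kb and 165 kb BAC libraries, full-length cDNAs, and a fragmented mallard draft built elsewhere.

**Rationale.** BAC linking will wait until mid-range joins are complete. The inserts span four to six scaffolds, so immediate use would sort neighbors into interleaved chains and count the same regions repeatedly. High end density does not prevent this.

**Mid-range joins.** After checking collinearity against genetic maps, we will align our scaffolds to the mallard draft, which should cross many of our breaks. Hits passing an identity cutoff based on single-copy divergence will be chained into unique anchors. Scaffolds anchored consecutively on one mallard scaffold will be joined, given two pieces of evidence. Mallard will contribute order, orientation and approximate gaps, but no bases, which would corrupt the variant catalog. If it proves rearranged, we will sequence 40 kb fosmid ends instead.

**Long-range joins.** We will then add the 125 kb library, the 165 kb library and the map, in that order.

**Validation.** Because evidence for this strategy is narrow, we will inspect marker order and cDNA integrity. A span far above the genome size estimated from original scaffolds plus unassembled reads will suggest interleaving.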